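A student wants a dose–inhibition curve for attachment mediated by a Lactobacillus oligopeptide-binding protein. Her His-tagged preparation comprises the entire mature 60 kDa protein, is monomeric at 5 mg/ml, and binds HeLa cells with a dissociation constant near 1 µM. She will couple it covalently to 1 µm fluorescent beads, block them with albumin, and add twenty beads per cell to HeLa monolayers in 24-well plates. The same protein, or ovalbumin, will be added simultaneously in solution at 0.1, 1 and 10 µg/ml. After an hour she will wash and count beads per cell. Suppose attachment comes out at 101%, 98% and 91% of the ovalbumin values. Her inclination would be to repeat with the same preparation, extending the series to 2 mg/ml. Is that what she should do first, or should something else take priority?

Before reading anything into that flat curve, put the doses in the same units as the affinity. For a 60 kDa protein, 1 µM is 60 µg/ml, so her series is about 1.7, 17 and 170 nM. Those doses would occupy roughly 0.2%, 2% and 14% of the cell sites. If attachment simply followed the free sites, she would get about 100%, 98% and 86%, very close to your figures. The 91% may be noise, but even a perfectly good competitor should do little in this range.

Should she suspect the preparation first? A missing binding domain or aggregation could explain poor competition, but this is the whole mature protein, it is monomeric, and it binds HeLa cells. Nor are the cells likely to soak it up. Assuming 200,000 cells in 250 µl and a generous million sites each, the sites amount to about 1 nM. They would need to be hundreds of times more abundant to shift the curve appreciably.

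The beads are the more serious concern, since each can make many contacts and may resist a monomeric competitor. However, 2 mg/ml is 33 µM, enough to leave only about 3% of sites free, and simultaneous addition lets the soluble protein reach the cells well before most of these slowly settling beads. Multivalency could push the midpoint above 1 µM, which is a reason to go high. The beads might also stick nonspecifically despite the albumin, but nothing so far points to that, and near-saturating competition is itself a direct way to find out.

That leaves practicality. At the assumed volume, each top-dose well takes 0.5 mg, so a threefold series in triplicate needs a little over 2 mg, a modest amount. The top dose is below the concentration at which the protein is known to be monomeric, and matched ovalbumin controls for protein load. A 5 mg/ml stock would, however, make up 40% of the well, enough for its buffer to risk affecting attachment.

I am confident that her inclination is the right next step, though the depth of inhibition remains open. She should extend the series to 2 mg/ml with the same preparation, keeping the proportion of stock buffer identical in all wells, including the ovalbumin controls.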